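Whatever you use to observe a living cell is also a treatment, and it can combine with the one you meant to study. Take an antibody that marks cargo leaving endothelial cells. It also traps that cargo. Add an actin-disrupting drug, and secretory granules fuse with one another far more often, although neither reagent does much alone.

Or take an inhibitor that saves a short-lived enzyme from destruction so that you can identify its partners. You recover more enzyme, but can recover less of a true partner, and we aren't sure why. One tool manufactures an effect and the other masks one, even with matched controls.

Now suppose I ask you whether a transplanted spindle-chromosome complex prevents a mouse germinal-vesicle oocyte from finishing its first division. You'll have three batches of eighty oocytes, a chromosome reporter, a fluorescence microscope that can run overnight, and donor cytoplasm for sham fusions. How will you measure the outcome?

If you said, "Film everything identically," you have added a second treatment and assumed that both groups tolerate it equally. Put imaging where the antibody was, and the transplant where the drug was. Together they may stall an oocyte that would otherwise divide, and you'd blame the transplant. The evidence for this is slim, but your design couldn't exclude it.

So make four groups of twenty from each batch: transplant and sham, each filmed and unfilmed. Give them all the reporter. Count polar bodies at the same time, and confirm segregation on chromosome spreads. Be especially wary if the filmed shams divide poorly, and say that the transplant itself causes arrest only if the unfilmed transplants also fall behind their shams.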